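Anyone who mixes several plasmids in one tube would naturally assume that a cell expressing one expresses them all. With three or more, many cells don't, and nobody knows why. Those partial cells dilute the measured output, and adding more DNA to a lipid transfection doesn't rescue it.

Neuroanatomists make a comparable assumption when they expect a tracer to find every cortical neuron with a descending axon. Small injections overlook the first-born group, which is then wrongly placed in another class. These cases share a logic, if not a mechanism: coverage is presumed, and whatever escapes distorts the answer.

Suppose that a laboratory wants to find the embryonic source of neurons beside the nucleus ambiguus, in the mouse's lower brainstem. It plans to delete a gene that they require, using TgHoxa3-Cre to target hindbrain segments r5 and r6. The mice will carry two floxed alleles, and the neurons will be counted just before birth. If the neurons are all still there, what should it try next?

The obvious moves are to ease the deletion by making one allele null, or to give up on these segments. But the Cre line, like the plasmid mix, has been presumed to act everywhere that it was aimed. Surviving neurons may descend from cells that it never touched, so their true source could be struck off the list. As with the tracer, a particular group is left out: TgHoxa3-Cre acts in r5 and rostral r6, but misses caudal r6. An easier deletion achieves nothing where Cre is absent.

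The laboratory should repeat the experiment with MafB-Cre, which covers all of r6, still collecting before birth in case the mutants die. It should also cross both lines, and the r3 and r5 driver Egr2-Cre, separately to one reporter, and map their boundaries at about E11.5. If only MafB-Cre labels the neurons and only its deletion removes them, and they show no late Cre expression, caudal r6 is their likely source.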